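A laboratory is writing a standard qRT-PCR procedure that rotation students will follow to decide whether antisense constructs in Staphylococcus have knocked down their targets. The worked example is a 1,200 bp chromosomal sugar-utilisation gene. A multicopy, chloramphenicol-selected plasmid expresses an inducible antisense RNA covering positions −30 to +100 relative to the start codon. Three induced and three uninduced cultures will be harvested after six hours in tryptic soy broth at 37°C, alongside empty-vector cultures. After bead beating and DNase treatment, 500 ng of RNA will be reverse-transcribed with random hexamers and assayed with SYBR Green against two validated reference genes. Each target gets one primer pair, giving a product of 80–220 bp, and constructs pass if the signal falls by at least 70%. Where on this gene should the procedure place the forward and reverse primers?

Let's start with what the reverse transcriptase finds in an induced sample. There is target mRNA and probably a large excess of antisense RNA, and random hexamers will prime both. If both primers sit within −30 to +100, we amplify the antisense too, along with any surviving plasmid DNA, and a good knockdown could look like an increase.

The usual escape is to move far downstream, so we should follow what happens to the message. Pairing blocks ribosome binding and creates a duplex that RNase III can cut. That inactivates the message but leaves about 1,100 nucleotides of downstream RNA. Staphylococcal nucleases, including RNase J, may clear this quickly, but we don't know that for every target. A distant amplicon counts any lingering fragment as intact message, and a residue above 30% of the control signal would fail a working construct. Results differ between labs on whether downstream signal actually persists like this.

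We can avoid that risk by amplifying across most of the paired region, with the reverse primer beyond it. Does the antisense then contribute? Its cDNA has the sense sequence, so the forward primer cannot bind it, and it lacks the reverse primer's site. Residual plasmid carries only one site and cannot amplify exponentially. Flanking the whole duplex would catch more cuts, but a primer upstream of −30 might fall outside the transcript.

The remaining risk is that antisense bound to intact message obstructs reverse transcription and exaggerates knockdown. We can check that once while writing the procedure, by adding excess synthetic antisense to empty-vector RNA and confirming that the target signal holds.

So we put the forward primer at about +1 to +20 and the reverse at about +131 to +150, wholly outside the antisense insert, giving a 150 bp product. I'm confident this excludes antisense signal, and moderately confident it is safer than a distant amplicon.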